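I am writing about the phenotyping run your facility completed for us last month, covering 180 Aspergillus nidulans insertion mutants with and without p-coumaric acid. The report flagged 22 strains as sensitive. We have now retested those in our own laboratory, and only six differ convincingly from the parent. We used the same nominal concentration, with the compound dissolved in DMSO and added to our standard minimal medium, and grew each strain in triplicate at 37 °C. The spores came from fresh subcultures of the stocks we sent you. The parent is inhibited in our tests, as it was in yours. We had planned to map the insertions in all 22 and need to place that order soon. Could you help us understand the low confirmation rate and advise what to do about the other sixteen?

The likeliest explanation is that many of the sixteen were borderline calls that did not repeat. I would order mapping for the six confirmed strains now and give the others one more test before spending money on them.

There are three causes worth considering:

1. Screening 180 strains picks up some that scored poorly by chance, or that simply grow slowly. If so, your six should be among our strongest hits, with the sixteen near the cutoff. We should check that ranking first, along with plate positions and growth without the compound.
2. The effective dose may have differed. p-Coumaric acid is more inhibitory at lower pH, where more is undissociated, so the same concentration can act differently in two media. Inhibition of the parent in both laboratories shows that it was active, but we need to compare the percentage inhibition, final pH and DMSO content.
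3. The assays may measure different things. Liquid growth, colony diameter and early versus late readings can rank strains differently, particularly if a mutant only germinates late. Did you use agar or liquid? A mutant that is sensitive on agar can look normal in microplates, perhaps because early optical density says little about sustained hyphal extension, though this is uncertain for your fungus and compound. Strong original hits that vanished in your test would point to the assay or to dose.

For the retest, run the sixteen with the parent and two confirmed mutants, matching our medium, format and reading time. Use a solvent control and about half, one and one and a half times the original concentration, keeping DMSO constant at 1% or less and adjusting pH after adding the compound. Use counted inocula from three independent spore harvests, and express each strain's growth relative to its own solvent control. Including your medium and format alongside will show whether any sensitivity depends on conditions. If both laboratories used liquid, also follow colony radius on agar for several days before dropping any strain.

Map any strain that is consistently more inhibited than the parent, even in only one format, and set the rest aside. If the order cannot wait, add the few with the strongest screen scores and a similar trend in your data. Freezing mycelium from all sixteen now would make a second order quick.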